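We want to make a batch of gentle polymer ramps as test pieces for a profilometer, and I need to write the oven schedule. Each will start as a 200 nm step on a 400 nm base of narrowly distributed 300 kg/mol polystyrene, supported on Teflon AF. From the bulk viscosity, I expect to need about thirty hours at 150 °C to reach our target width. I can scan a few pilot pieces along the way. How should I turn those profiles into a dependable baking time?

Try about ten hours for the pilot, since thirty would leave the ramps too wide. Polystyrene slips on Teflon AF, and at your chain length the slip length b is near its plateau of 350 nm. The shallow-step approximation divides the no-slip time by 1 + 3b/h₀. Here h₀, the base plus half the step, is 500 nm, giving a factor of about three. Avoid dewetting values, which are about a hundred times larger for chains this long.

Bake an identical piece on uncoated silicon next to the pilot, because the pilot alone cannot reliably tell slip from viscosity. Model the height h as

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

First obtain v, surface tension over viscosity, from the silicon piece with b = 0. Keeping that v and the measured thicknesses, adjust only b to match the pilot. Confirm that late scans superimpose against x/t^(1/4).

Finally, run the equation forward with both values, and bake the batch for the time at which it reaches your target width.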